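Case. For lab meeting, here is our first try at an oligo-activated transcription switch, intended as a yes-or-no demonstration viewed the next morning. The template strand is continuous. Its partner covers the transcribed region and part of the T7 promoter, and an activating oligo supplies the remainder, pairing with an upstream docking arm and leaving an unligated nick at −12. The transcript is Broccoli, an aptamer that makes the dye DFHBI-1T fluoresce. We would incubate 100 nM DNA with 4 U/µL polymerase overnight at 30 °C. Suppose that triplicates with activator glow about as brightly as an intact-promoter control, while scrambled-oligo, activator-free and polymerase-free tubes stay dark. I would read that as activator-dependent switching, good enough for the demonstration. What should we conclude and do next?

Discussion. The main threat to a switch like this is leak from the incomplete promoter. T7 polymerase can tolerate some missing non-template DNA, and a night with plenty of enzyme gives weak transcription time to accumulate. Here, though, the activator-free tubes experience that same incubation and stay dark. Whatever leak exists is below what your demonstration can see.

Could adding any oligo produce the glow, perhaps by stabilising the enzyme or serving as a stray template? The dark scrambled-oligo tubes argue against that. Could the activator or the assembled DNA light up the dye directly? The polymerase-free tubes argue against that too, and the activator supplies promoter and docking sequence, with Broccoli encoded on the template.

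The nick deserves a thought because position −12 lies in the region the polymerase recognises. It might weaken binding, but the template strand is continuous and the docking arm holds the activator in place to complete the duplex. More directly, your activated triplicates are bright, so any penalty is too small to spoil the result.

That leaves the match to the intact promoter. An overnight reaction can reach a ceiling set by dye, nucleotides or enzyme lifetime, so a slower promoter could catch up by morning. Equal brightness therefore need not mean equal transcription rates. This would matter for a claim about speed or efficiency, but you want a visible yes or no the next day, and reaching a ceiling helps that outcome as long as the off tubes remain dark.

None of these alternatives displaces your interpretation. With the results you describe, I would be confident in concluding that the switch gives sequence-specific, activator-dependent transcription under these conditions. Go ahead with the demonstration using the same DNA, polymerase concentration and overnight incubation, and show the glowing tubes beside the controls you already have.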